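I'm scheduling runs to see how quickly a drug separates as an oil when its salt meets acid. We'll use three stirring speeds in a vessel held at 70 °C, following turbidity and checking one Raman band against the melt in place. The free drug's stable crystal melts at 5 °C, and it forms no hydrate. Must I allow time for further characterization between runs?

You are identifying a phase from one reading, which misleads whenever something else can give that reading too. With drug droplets, an unreferenced polymorph can share the melt's band and stay spherical, so that crystals get recorded as liquid.

That requires a temperature at which crystals can survive. Your vessel is 65 degrees above the melting point of the stable form, and metastable forms melt lower still. Since you measure in place, nothing cools before it is observed, and the separated drug will be liquid.

Run the experiments back to back with the band and turbidity as planned, and spend the spare time on replicates at each speed.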